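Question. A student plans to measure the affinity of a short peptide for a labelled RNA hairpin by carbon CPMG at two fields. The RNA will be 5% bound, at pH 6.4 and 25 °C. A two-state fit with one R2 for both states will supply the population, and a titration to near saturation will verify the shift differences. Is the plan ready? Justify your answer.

Model answer. The plan assigns a value to a component that it never examines, by assuming that the complex relaxes like free RNA. Whatever such an assumption leaves out gets redistributed among the fitted quantities. In brain perfusion imaging, treating cerebrospinal fluid as signal-free causes its real signal to be counted as blood flow in grey matter.

Here the neglected contribution would be exchange among bound conformations, which raises the bound R2. When peptides bind a protein, this can reduce the fitted population and make Kd about ten times too large, yet leave |Δω| correct. The evidence is narrow and does not cover RNA, but the student should suspect an understated affinity, which verifying the shifts would not expose.

The plan therefore needs a further check. The student should look for binding-site peaks that stay weak near saturation, and determine Kd from the titration under identical conditions. With total RNA P, total peptide L and S = P + L + Kd, the population should be fixed at [S − √(S² − 4PL)]/(2P) and the bound R2 floated. The original fit is acceptable if bound peaks are sharp and its Kd agrees with the titration's.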